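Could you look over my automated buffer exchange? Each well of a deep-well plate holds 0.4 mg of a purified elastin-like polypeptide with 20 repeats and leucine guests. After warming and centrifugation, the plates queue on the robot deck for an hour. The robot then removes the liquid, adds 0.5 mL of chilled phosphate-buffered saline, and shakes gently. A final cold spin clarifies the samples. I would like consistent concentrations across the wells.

Remove the queue and add sonication on ice before the final spin. Your short, hydrophobic chain can stay aggregated well below its assembly temperature of roughly 15–20 °C. Gentle shaking at 0.8 mg/mL may therefore leave product for the centrifuge to remove.

Warm each plate only until aggregation occurs, spin promptly, drain it, and chill immediately. An uncooled deck counts as warm. Use 1.25 mL of ice-cold buffer per well, giving 0.32 mg/mL, and stay under 0.4 mg/mL during warming too if you can. Do not rely on dilution alone.

Seal the plate and bath sonicate for 30 minutes initially, keeping the bath iced. Sample edge and center wells before spinning, and measure them by dynamic light scattering in a prechilled cuvette at 5 °C. You want sizes under about 10 nm. If you see hundreds of nanometers, add cold buffer and sonicate again.

This has not worked uniformly across labs, and the numbers are starting points, so measure recovery from a few wells before committing whole plates.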